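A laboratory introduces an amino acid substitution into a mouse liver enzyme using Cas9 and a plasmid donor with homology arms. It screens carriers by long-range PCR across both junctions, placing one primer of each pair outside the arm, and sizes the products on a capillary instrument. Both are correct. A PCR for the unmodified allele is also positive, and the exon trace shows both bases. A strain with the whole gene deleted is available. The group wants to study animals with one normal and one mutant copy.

**Question 1. Do the data establish that genotype?**

They do not. Like a Southern blot, junction PCR reports only local structure. A tandem duplication extending beyond the primers could hold a correctly modified copy beside a normal one. The untargeted chromosome supplies normal sequence anyway, so every assay would look right. For now, the group can report that the mutation is present and the junctions are consistent with correct targeting. How often such duplications arise is poorly known, so the line needs its own test.

**Question 2. What would establish it?**

Either of two tests would do. The first is to cross carriers to the deletion strain and examine offspring inheriting both the knock-in and the deletion. Clean replacement leaves them no normal sequence. Homozygotes also serve, but those with a duplication can be mistyped as heterozygotes, so their apparent absence does not prove lethality.

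The second is digital PCR for a nearby sequence common to both versions. Copy number equals 2 × (target/reference in the carrier) ÷ (target/reference in wild type). Replacement predicts two copies, with normal and mutant at 1:1. One retained copy predicts three, at 2:1. Sanger peak heights cannot reliably distinguish these ratios.

**Question 3. What should follow an abnormal result?**

Sequence the genome, ideally from a homozygote, where this duplication predicts doubled depth and about half mutant reads. Use the depth boundaries and junction reads to find its extent and orientation.

Short reads may not reveal which copy is mutant. Choose a rare restriction site unique to the engineered copy, predict the fragments for each arrangement, and resolve them on a pulsed-field Southern blot.

Next, sequence liver cDNA from knock-in/deletion or homozygous animals. Measure each protein form, using targeted mass spectrometry with labelled normal and mutant peptides if no mutation-specific antibody exists. Total output can look normal, and transcript proportions need not match protein proportions. Finally, look for other duplicated genes, including intronic ones, whose extra dosage could affect the phenotype.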